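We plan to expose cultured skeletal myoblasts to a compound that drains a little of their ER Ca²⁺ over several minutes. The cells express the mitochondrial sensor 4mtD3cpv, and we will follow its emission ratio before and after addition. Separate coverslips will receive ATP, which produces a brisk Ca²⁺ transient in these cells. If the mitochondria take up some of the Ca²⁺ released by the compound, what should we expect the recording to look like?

The ratio may rise, but it could also stay flat despite uptake. The procedure follows from how a trace is produced.

1. A probe's bound fraction at free Ca²⁺ concentration c is approximately θ = cⁿ/(Kdⁿ + cⁿ), where n is its Hill coefficient.

2. Its signal changes by A × Δθ, where A is the span between empty and saturated probe. The change is visible only if it exceeds noise and drift.

3. An ATP response shows that this condition is met for a large transient. It does not follow that it is met for a small, slow rise, so ATP cannot validate a flat trace.

4. Kd, n and A differ between probes, so one may show what another misses. In a cultured cardiac line, a slow drug-induced leak can raise mito-R-GECO1 fluorescence while an ATP-responsive 4mtD3cpv stays flat. Their listed Kd values, about 0.14 and 0.6 µM respectively, make sensitivity the likely explanation without proving it. In myoblasts this is a risk to test, so record with both probes on sister coverslips.

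5. Mito-R-GECO1 brightness scales with expression. Subtract background and calculate ΔF/F₀ = (F − F₀)/F₀, where F₀ is each cell's mean signal before addition.

6. This division does not remove drift, and you no longer have ratiometric correction. Calculate D(t) = ΔF/F₀ with compound − ΔF/F₀ with vehicle, at matching times.

7. D(t) can still contain a pH contribution, because R-GECO1 is pH-sensitive. Measure matrix pH under the same treatment. If only R-GECO1 responds, call the signal Ca²⁺ once pH cannot explain it or blocking the mitochondrial Ca²⁺ uniporter removes it.

8. If both probes detect only ATP, verify release with an ER sensor and titrate the dose before reporting no detectable transfer.

Step 5 discards resting differences, so keep 4mtD3cpv for those, for large transients and for the compound if it detects it. If it stays flat, base your conclusion on the controlled mito-R-GECO1 recording.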